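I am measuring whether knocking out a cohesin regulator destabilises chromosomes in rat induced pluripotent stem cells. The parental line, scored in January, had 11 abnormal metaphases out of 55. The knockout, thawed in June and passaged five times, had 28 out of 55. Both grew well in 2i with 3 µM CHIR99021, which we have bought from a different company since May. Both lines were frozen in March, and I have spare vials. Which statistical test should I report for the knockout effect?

No test on these counts can isolate the knockout, because genotype and inhibitor source changed together. In rat embryonic stem cells, a different company's CHIR99021 can raise aneuploidy twofold or more in about three passages, even with similar labelled purity and normal growth. That could account for your whole effect. Support for this is narrow, so find out whether it applies to your reprogrammed cells.

Reorder the original product. Thaw a March vial of each genotype into it, check the karyotypes, and split each culture between the two products with everything else identical. After at least three passages of about 48 hours, score roughly 55 G-banded metaphases per culture on coded slides.

For each genotype, subtract the euploid fraction in the new product, p₂, from that in the original, p₁. The approximate 95% margin is 1.96 × √[p₁(1 − p₁)/n₁ + p₂(1 − p₂)/n₂], where n counts metaphases. Repeat with independent thaws.

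Estimate the knockout effect by comparing genotypes within the original product, and keep your remaining stocks out of the replacement until it proves acceptable.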